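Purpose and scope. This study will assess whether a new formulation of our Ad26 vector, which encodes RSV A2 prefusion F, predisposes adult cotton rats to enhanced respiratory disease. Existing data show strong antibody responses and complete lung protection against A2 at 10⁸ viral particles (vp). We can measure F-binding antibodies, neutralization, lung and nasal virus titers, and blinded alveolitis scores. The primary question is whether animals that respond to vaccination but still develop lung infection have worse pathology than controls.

Lung protection against the matched strain is nearly all-or-none, so almost any animal that seroconverts will resist A2. Lowering the vaccine dose mainly adds infected nonresponders. Increasing the inoculum to 10⁶ pfu does not fix this and tends to increase alveolitis in controls and vaccinees alike. We will therefore pair a subgroup B challenge with marginal vaccination.

1. Calibration. We will pilot our lot in two- to threefold steps, seeking about 75% seroconversion. The expected window is 2×10⁵ to 6×10⁵ vp, but it derives from one vaccine and one B strain.

2. Allocation. Most animals will go near the bottom of that window, since cross-protection leaves little breakthrough at 10⁶ vp or more. Some protective-dose groups will remain, because protein vaccines can enhance pathology without culturable virus.

3. Group size. We will divide the number of seropositive, infected animals required by their fraction in the pilot. If that fraction is 40%, obtaining 20 requires 50, plus a margin.

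4. Challenge. Seven weeks after vaccination, animals will receive 10⁵ pfu of RSV B Wash 18537. Lungs will be collected five days later.

5. Classification. Either binding or neutralizing antibodies before challenge will establish seropositivity. The subgroups will be seronegative infected, seropositive infected, and seropositive protected.

6. Comparisons. Formalin-inactivated vaccine must produce significantly more alveolitis than mock vaccination and prior infection. Each subgroup will then be compared with all three controls, because pooling could conceal a small excess in seropositive, infected animals.

7. Matched arm. If A2 challenge is required, we will add lung NS1 RT-qPCR normalized to beta-actin. Positivity will mean exceeding the mock-challenged geometric mean plus ten standard deviations. We will check agreement with nasal titers and report RNA separately, since it does not establish infectious virus.

A favorable result will not exclude risk in infants.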